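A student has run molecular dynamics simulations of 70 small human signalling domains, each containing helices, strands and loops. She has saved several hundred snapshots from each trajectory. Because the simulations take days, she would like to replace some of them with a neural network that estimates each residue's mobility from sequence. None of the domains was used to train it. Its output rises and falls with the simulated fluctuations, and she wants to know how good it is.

**Question 1. Why is a positive correlation insufficient, even after adjusting for disorder and distance from the termini?**

Loops usually move more than helices and strands, including ordered loops in the middle of a chain. A network that merely detects loops would survive both adjustments. To show further skill, it must beat a rule based only on secondary structure.

**Question 2. How should she run that test?**

She superposes the snapshots in sliding ten-residue windows to remove rigid-body motion, then averages each residue's RMSD over the windows containing it. Next she runs PSIPRED and assigns helix = 1, strand = 2 and coil = 3. Assignments taken from the snapshots would give the rule information the network lacks.

Within each domain, she calculates Spearman's ρ against the RMSD profile, as the Pearson correlation of ranks with ties averaged. She scores the network, the rule, a disorder predictor and DynaMine, expressed as 1−S².

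The verdict rests on d = ρ(network) − ρ(rule). She reports median correlations, median d and a Wilcoxon signed-rank test across domains. The differences must significantly favour the network, since a higher median can arise by chance. Any partial correlations should also control for secondary structure.

**Question 3. How should she interpret a pass?**

She runs CABSflex on one experimental structure per domain and scores it identically, giving a practical upper reference. For NMR ensembles of small proteins, about 0.6 is very good and 0.7 is excellent. She reports the fractions reaching each, but uses her CABSflex scores to check whether those landmarks suit trajectories.

She also inspects strongly negative domains for disulfides or cofactors and compares methods domain by domain. If they succeed on different domains, a cross-validated combination may help. Passing shows better ranking of simulated variability. Real amplitudes and timescales require experiments such as relaxation measurements.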